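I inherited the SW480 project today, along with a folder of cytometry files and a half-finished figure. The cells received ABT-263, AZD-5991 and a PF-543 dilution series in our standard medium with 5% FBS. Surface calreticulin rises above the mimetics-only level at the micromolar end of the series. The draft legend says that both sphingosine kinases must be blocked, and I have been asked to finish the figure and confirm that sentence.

Approving that legend would give SphK2 a role these data cannot establish. PF-543 does reach SphK2 at roughly 1.25–2.5 µM, compared with low nanomolar concentrations for SphK1. But FBS contains their product, sphingosine-1-phosphate (S1P), which stimulates surface receptors and can enter cells. SphK1 might have been fully blocked at the low doses while serum covered the loss. Showing target engagement or excluding drug binding to serum would not settle this, and even a knockout could be masked.

So the essential change is the serum. Here is my plan.

1. I will plate in complete medium for 24 hours, rinse, and give every treatment in 5% delipidated FBS. Companion wells get ordinary FBS, preferably from the same lot.
2. I need a submaximal stimulus in each medium, as lipid removal may sensitize cells. For delipidated wells, I will start near 0.25 µM ABT-263 plus 0.125 µM AZD-5991.
3. I will titrate PF-543 with and without mimetics for 20–24 hours. My deciding dose is 100 nM, while 5 µM counts as nonselective.
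4. Within each medium, I will calculate enhancement as the combination signal divided by the mimetics-only signal.

If nanomolar drug works after delipidation, I can write that SphK1 inhibition appears sufficient in that medium. If micromolar drug is still needed despite confirmed SphK1 inhibition, I will favor SphK2 or an off-target action. For now, the isoform stays unassigned.

Masking is only a plausible explanation, drawn from one cell line, and delipidation also removes other lipids and may alter free drug levels. I will therefore measure S1P in our ordinary medium and restore that concentration on albumin, which should suppress the nanomolar effect. I also want genetic confirmation in delipidated serum, where SphK1 overexpression should lower calreticulin. Micromolar ABC294640 cannot be my SphK2 control because it hits SphK1 too. None of this guarantees nanomolar efficacy in S1P-rich conditions in vivo.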